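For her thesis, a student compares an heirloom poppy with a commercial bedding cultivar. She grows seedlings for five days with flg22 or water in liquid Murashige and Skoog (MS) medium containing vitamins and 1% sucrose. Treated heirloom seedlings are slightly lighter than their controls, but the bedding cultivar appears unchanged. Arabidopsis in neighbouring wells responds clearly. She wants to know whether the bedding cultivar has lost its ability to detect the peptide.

**1. Does the successful Arabidopsis control make her negative result trustworthy?**

No. It establishes that the flg22 works. Arabidopsis remains responsive in 1% sucrose, whereas that concentration can hide inhibition in poppy, so a cultivar with normal perception may look unresponsive.

**2. Which experiment should come next?**

She should give both cultivars 5 µM flg22 or water in sucrose-free medium, alongside matching wells with 1% sucrose. Support for the sugar effect is narrow, so holding MS strength and medium replacement constant lets her test it herself. She needs at least eight seedlings per condition, five to seven days of growth and an independent repeat. Percent inhibition is 100 × (1 − mean treated weight / mean mock weight), worked out separately by cultivar, medium and experiment.

**3. How should she interpret the outcome?**

Similar inhibition in both cultivars without sucrose, typically around a quarter, would mean both detect flg22 and the original difference depended on the medium. If the bedding cultivar remains unaffected, she should test its roots for a reactive oxygen burst with Amplex Red before concluding that it is insensitive.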